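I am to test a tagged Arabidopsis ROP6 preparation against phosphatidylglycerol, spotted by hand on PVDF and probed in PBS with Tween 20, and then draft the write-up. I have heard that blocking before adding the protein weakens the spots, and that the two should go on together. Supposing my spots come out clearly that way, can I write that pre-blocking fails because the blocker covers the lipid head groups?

On hand-spotted PVDF, blocking first and then binding for an hour gives weaker spots than 1.5 hours with blocker and protein together, and some spots turn erratic or vanish. That holds for this very pair, so I can say it plainly.

The reason is less certain. Blocker arriving first may cover the small head groups, but pre-blocking may instead wash lipid off the membrane. The longer protein incubation could also explain part of the gain, although bench experience suggests that extra time adds little. Clear spots would not tell these explanations apart.

My procedure is the same either way. I will put the dried membrane straight into fresh 3% BSA in PBS with 0.1% Tween 20, already containing 1–5 µg/mL ROP6, and rock it for 1.5 hours at room temperature before washing and antibody detection. The negative controls should stay blank, and any new interaction will need confirming by liposome sedimentation.

I will write: "Blocking and binding were combined because this gives clearer, more repeatable spots. Pre-blocking may mask or remove lipid, and the longer incubation may also contribute."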